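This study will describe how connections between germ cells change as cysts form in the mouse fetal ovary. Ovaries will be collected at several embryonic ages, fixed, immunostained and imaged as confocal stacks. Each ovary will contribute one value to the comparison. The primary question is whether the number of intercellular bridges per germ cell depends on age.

We will co-stain RacGAP, TEX14 and a germ-cell marker. The primary outcome will be RacGAP-positive bridges between germ cells, identified without viewing TEX14, divided by the germ cells in that volume. The share of those bridges carrying any TEX14 will be a separate maturity outcome, measured at every age because expectations rest on limited evidence.

TEX14 will not be an inclusion criterion, alone or with RacGAP. It accumulates gradually, reaching about half of bridges by E12.5 and most by E14.5. Requiring it would halve the earliest counts and make maturation resemble increasing connectivity.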